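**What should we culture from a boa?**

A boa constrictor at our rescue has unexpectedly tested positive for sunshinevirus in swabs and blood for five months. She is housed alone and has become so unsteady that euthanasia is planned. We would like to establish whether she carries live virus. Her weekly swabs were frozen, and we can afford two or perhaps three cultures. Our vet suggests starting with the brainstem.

**Best answer**

I would start with a swab, although that advice comes from limited experience in carpet pythons and may not transfer to boas. In those pythons, the brain is consistently damaged after months of infection but is a poor source of culturable virus. Oral and cloacal shedding carries on, rising and falling over time.

Run qPCR across her stored swabs and pick the peak, which may be well before her final week. Vortex the fluid, spin out debris and put it through a 0.45 µm filter. That step, with antibacterial and antifungal agents in the medium, makes a dirty specimen usable. For culture two, pool liver and kidney at necropsy, then homogenise and clarify them.

Have the laboratory passage weekly on viper heart cells, look for syncytia and test supernatants by qPCR beside uninfected controls. If neither grows, try the next strongest swab.

Fix most of the brain for histology and freeze a piece. If your third culture remains unspent, you can use that piece to check whether she follows the python pattern.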